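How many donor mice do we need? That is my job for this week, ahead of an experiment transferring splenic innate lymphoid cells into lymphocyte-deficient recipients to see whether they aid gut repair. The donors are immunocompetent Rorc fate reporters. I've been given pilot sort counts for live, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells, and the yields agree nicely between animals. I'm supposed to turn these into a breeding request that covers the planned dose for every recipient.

I should repeat the pilot with CD5 in a separate channel and base the request on CD5-negative cells only. The present counts may be several times too high. Fate-labelled αβ T cells are plentiful in spleen, and those with little surface CD3 and receptor pass our gate while remaining CD5-high. Consistent yields don't rule this out. Transferred T cells could also expand in the recipients and confound any effect on repair.

I'll display CD5 within the existing gate, drawing the line from a fluorescence-minus-one control and the T cells in the same spleen. For each donor I'll measure the positive fraction, f, and multiply the apparent yield by (1 − f). Donors needed will be the total cells required divided by the mean corrected yield, rounded up, with an allowance for handling losses.

Losing half the yield or more wouldn't surprise me, but the evidence for that figure is thin, so I'll use our own measurements. The real sort will use the same exclusion, and I'll attach the CD5 plots to the request.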